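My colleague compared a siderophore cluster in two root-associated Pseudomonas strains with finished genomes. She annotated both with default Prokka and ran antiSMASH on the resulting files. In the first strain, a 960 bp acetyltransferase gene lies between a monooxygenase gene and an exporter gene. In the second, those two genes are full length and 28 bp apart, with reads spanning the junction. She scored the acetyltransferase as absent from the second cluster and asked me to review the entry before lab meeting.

Her entry is right. This workflow does deserve a second look, because default Prokka removes coding sequences that overlap a predicted RNA on either strand, and antiSMASH carries the omission forward. When that happens, the DNA of the gene is still in the assembly. The map shows a space about as long as the missing gene, often occupied only by a dubious tRNA, and the remedy is to let antiSMASH call genes from the unannotated sequence.

Here the intact neighbours are separated by just 28 bp. Dropping an annotation does not shorten the DNA, and there is no room at that position for a gene of nearly a kilobase. The spanning reads also show that the junction is real. Calling the genes again would not put an acetyltransferase there.

She should present the comparison as it is, keeping the words "absent from the cluster". If she later wants to say that the strain lacks the gene altogether, an ordinary tblastn search of the whole genome will test for a copy elsewhere.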